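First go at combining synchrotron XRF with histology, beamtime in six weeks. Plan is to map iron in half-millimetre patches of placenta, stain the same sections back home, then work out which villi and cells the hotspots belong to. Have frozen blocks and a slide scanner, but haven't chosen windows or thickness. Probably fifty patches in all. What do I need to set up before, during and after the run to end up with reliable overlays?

I'd start with 10 µm cryosections on silicon nitride windows, 500 nm or 1 µm thick, and link XRF to histology through images of the unstained sections. Ultralene is cheaper and suits larger sections, but is harder to keep flat during staining.

- Before the run, confirm mounts, thickness and scan time with the beamline scientist. Rehearse through to staining and scanning now, since windows break, sections lift and your scanner may need a carrier. Cut with clean PTFE-coated blades, minimise OCT, avoid fixing or washing, and store dry. Image every section, record its orientation and keep adjacent sections and spares.

- During the run, save coordinates and camera images, and include distinctive villous edges in each patch. Collect phosphorus, sulphur and zinc for anatomy, using about 10 to 12 keV. At 2 µm steps and 10 ms dwell, fifty patches take nine hours plus overheads. Reserve finer scans for selected hotspots.

- Afterwards, photograph again, fix, stain with H&E and scan at 40×. Register each patch using eight to ten landmarks from the anatomical channels, keeping iron out of the fit. Check withheld landmarks, aiming for under 5 µm for cell assignments, and otherwise report by villous compartment.

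Red cells will probably explain many hotspots, so annotate them first. Perls and CD163 on adjacent sections help distinguish iron deposits and Hofbauer cells.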